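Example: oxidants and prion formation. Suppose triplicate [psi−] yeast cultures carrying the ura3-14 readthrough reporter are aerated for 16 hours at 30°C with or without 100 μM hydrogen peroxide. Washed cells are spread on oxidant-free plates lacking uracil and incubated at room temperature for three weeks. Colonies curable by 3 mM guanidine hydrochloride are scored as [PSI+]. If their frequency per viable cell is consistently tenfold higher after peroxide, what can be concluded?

The natural reading is that peroxide promotes [PSI+] formation, since guanidine curing separates prions from nuclear suppressor mutations. Three weeks on plates in air does leave time for further prions to arise, which could inflate the counts. To create the difference, however, the plates would have to favor the treated cells for some reason unrelated to treatment. Both sets are washed and incubated identically, so a shared background would add to both frequencies and, if anything, shrink the ratio. Any late conversion caused by lingering peroxide damage is still an effect of the exposure. The conclusion holds: peroxide raises the frequency of [PSI+] formation about tenfold under these conditions.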